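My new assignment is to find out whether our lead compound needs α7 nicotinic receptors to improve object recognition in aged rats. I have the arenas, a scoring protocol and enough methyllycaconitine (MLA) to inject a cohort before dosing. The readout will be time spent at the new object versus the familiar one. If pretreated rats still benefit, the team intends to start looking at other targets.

A benefit that survives pretreatment can come about in two ways. Either the compound works elsewhere, or the antagonist leaves enough α7 free for it to act. My exploration scores would look the same in both cases.

MLA's potency in a dish won't separate them. In mice, 10 mg/kg seems to occupy roughly one brain α7 receptor in six, though the evidence is slim. I can't assume that fraction for rats, and labs get differing results with MLA, so I need a check in our own animals.

I'll compare vehicle, an established selective α7 agonist, and the same agonist after MLA, keeping our planned MLA dose, route, interval and task. Should the agonist's advantage over vehicle persist, a failure to block our lead will tell me nothing.

For a redesign, choosing by measured brain occupancy is a reasonable option. NS-6740 fills almost all mouse brain α7 sites at 10 mg/kg subcutaneously, and I'd put it through the same check in rats. I'm booking the reference groups first and keeping α7 on our target list meanwhile.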